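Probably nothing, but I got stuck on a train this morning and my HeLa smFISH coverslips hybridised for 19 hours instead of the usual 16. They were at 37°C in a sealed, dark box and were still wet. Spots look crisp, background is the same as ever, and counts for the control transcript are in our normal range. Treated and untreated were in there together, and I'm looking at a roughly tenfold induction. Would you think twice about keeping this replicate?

No, I'd keep it. Sixteen hours is largely a convenient definition of overnight, and standard smFISH hybridisation has generally levelled off well before then, so another three hours changes very little.

The main risks of running long are drying and increased background, and you saw neither. Crisp spots and normal control counts also argue against RNA degradation or a shift in detection efficiency. Since treated and untreated coverslips shared the same box, any small effect applies to both, and it wouldn't plausibly produce a tenfold induction.

Write 19 hours in your notebook, analyse the replicate with your usual settings, and include it alongside the others. There's no need for an extra repeat, and the methods can simply say that hybridisation was overnight (16 to 19 hours) at 37°C.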